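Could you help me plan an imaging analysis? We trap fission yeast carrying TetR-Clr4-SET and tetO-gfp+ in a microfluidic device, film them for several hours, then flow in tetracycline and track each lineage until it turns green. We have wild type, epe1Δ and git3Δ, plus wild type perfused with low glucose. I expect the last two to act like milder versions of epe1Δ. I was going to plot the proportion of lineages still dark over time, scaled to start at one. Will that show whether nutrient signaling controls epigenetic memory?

Only if the groups begin equally silenced, and yours probably won't. Unlike epe1Δ, git3Δ and low glucose weaken silencing at this reporter before tetracycline, although they increase spreading at a native boundary. Scaling to one would hide that difference without making the starting chromatin equivalent. The evidence is limited and this plan is reasoned rather than validated, so start with your own early frames.

1. Image GFP-negative cells with identical settings and fix the off threshold at their 99th percentile. Compare each group's whole pre-drug intensity distribution with silenced wild-type and unsilenced controls.

2. Where baselines match, as they should for wild type and epe1Δ, divide the final off fraction by the initial off fraction. Plot against divisions as well as hours, because slow growth exaggerates persistence.

3. Where the baseline is shifted, show the unscaled data and report an initial silencing defect with inheritance unresolved. Early green cells may never have been properly silenced, and a ratio based on few dark cells is unstable. Don't call late dark cells a memory population or collect them for sequencing as one.

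4. If there is a distinct dark population, consider sorting it before release, checking H3K9 methylation by ChIP, and filming it with and without tetracycline. Any conclusion applies to that subset alone.

5. Test Epe1 function separately with ade6+ just outside the mating-type boundary, using colony color and RT-qPCR. Expect git3Δ to increase silencing, though less than epe1Δ. Six hours in 0.1% glucose with 3% glycerol should roughly halve wild-type expression and barely change git3Δ.

6. Check dependence on Epe1. At the boundary, epe1Δ git3Δ should resemble epe1Δ, while cgs1Δ, which activates Pka1, should raise Epe1 and reduce spreading in git3Δ. Measure Epe1 protein, since its mRNA does not fall correspondingly.

When you write this up, remember that spreading does not demonstrate inheritance, and a poor baseline does not show that memory is absent.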